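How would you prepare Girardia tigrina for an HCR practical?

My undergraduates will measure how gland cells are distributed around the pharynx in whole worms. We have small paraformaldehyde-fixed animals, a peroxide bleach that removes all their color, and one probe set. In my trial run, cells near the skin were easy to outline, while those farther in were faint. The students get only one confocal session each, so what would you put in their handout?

Best answer: Put DEEP-Clear S1 between bleaching and prehybridization, for 30 minutes at 37°C. It was made for removing pigment, but it also makes cells substantially brighter and interiors better stained. The usual remedy, proteinase K, does little for brightness and offers no bonus alongside S1.

Have students do their probe washes on the bench, since 37°C costs about two thirds of the signal. Hand out glycerol mountant and never Scale S4, which kills the fluorescence.

This is only established in small Schmidtea. Pilot S1 against digested and untreated Girardia, with a biological negative for those gentler washes.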